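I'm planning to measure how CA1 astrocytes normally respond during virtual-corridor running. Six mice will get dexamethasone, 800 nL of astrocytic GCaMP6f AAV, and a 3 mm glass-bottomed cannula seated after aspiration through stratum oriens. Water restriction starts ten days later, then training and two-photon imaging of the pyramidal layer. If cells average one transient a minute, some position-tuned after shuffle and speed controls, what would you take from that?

The distance between your wound and your imaging plane matters most here. A conventional hippocampal window removes cortex and overlying callosal fibres but preserves the alveus, leaving roughly 150 µm of tissue above the pyramidal layer. Aspirating through stratum oriens removes that buffer and puts your cells within a few tens of micrometres of the glass. An astrocyte's territory is roughly 50 µm across, and strong gliosis typically extends around 100 µm from such an injury, so essentially your whole field would lie within it.

Would it settle in time? Perioperative dexamethasone acts for a few days at most, whereas a glial scar develops over one to three weeks and persists against an implant. Ten days plus training won't outlast it. Waiting also won't restore the pyramidal cells' basal dendrites, their output axons in the alveus, or the oriens interneurons you removed.

One transient a minute offers little reassurance, because both healthy and reactive astrocytes could produce that rate. Your shuffle and speed controls can support real tuning, but surviving inputs could drive tuned responses in injured tissue too.

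I would read the result as activity, some of it position-related, in probably reactive astrocytes within a damaged CA1. It would not establish the normal event rate or tuned fraction. Stop aspiration at the intact alveus, allow roughly three to four weeks of recovery, and image through the preserved oriens. Before committing all six mice, check layer integrity, GFAP and Iba1 at imaging depth in a pilot animal against the opposite hippocampus.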